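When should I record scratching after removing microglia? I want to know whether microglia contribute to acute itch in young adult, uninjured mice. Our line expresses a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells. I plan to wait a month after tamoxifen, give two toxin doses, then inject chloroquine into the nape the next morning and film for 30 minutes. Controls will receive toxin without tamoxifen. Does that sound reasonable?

I would film on day 3 after the last dose. In mice like yours, toxin can deplete dorsal root ganglion (DRG) macrophages too. The month's wait protects only cells replaced in that time, such as blood monocytes, so next morning both ganglion macrophages and microglia may be missing. This concern comes from pain work in mice, so treat it as a risk for itch and check the segments serving the nape.

DRG counts can be near normal by day 3 while spinal microglia remain largely absent through day 4. That timing rests on cell counts, and whether it changes behaviour isn't established.

Run a pilot on days 2 and 3, staining cervical dorsal horn and DRG for Iba1 and nape skin for F4/80, against toxin-only controls. Sample later if peripheral counts are still low, and stain your filmed animals too. Normal counts won't prove normal function, and timing won't separate brain from spinal microglia.

Record when DRG and skin counts are normal and microglia are still depleted. If no such day exists, attribute any change in scratching to the combined loss.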